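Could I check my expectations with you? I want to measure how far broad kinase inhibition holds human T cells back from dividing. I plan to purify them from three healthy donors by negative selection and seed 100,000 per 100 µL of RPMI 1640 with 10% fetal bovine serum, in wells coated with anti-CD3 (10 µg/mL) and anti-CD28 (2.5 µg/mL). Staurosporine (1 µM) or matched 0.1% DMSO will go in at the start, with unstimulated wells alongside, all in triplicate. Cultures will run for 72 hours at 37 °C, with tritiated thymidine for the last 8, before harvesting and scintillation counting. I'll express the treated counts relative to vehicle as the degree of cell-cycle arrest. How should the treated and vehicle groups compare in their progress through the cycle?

Your comparison treats thymidine counts as a measure of cycling, but the counts depend on both how many living cells a well holds and how much DNA each is making. Seeding equally only makes the first factor cancel if the groups survive equally. The DMSO control matches the solvent, but it cannot match anything the drug does to cell number.

That matters because 1 µM staurosporine is a standard way to induce apoptosis. It can hold cells in G1 at much lower concentrations, and it will also block the kinases that carry the T cell receptor signal, but at your dose I would expect caspase activation within hours and extensive death over the first day or two. Resting T cells may die more slowly than a line such as Jurkat, but your label only arrives at 64 hours. For the ratio to mean arrest, most treated cells would have to be alive then, which is very unlikely. The unstimulated wells won't reveal the problem, since living quiescent cells and dead cells both incorporate almost nothing.

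The vehicle cells should therefore form blasts and cycle vigorously, while the treated wells should give counts near background, perhaps below the unstimulated wells. This will look like almost complete arrest, but the treated cells will mostly be dead or dying, so the ratio cannot describe their progress through the cycle. To measure arrest, titrate staurosporine from roughly 0.1 to 100 nM, keeping 1 µM as a death control. Check annexin V, a viability dye and absolute live counts at 24 and 72 hours, and measure EdU with DNA content, or division-dye dilution, in the live cells. Call it arrest only at doses where division falls while survival is preserved, bearing in mind that dosing from the start also tests whether the cells can leave quiescence at all.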